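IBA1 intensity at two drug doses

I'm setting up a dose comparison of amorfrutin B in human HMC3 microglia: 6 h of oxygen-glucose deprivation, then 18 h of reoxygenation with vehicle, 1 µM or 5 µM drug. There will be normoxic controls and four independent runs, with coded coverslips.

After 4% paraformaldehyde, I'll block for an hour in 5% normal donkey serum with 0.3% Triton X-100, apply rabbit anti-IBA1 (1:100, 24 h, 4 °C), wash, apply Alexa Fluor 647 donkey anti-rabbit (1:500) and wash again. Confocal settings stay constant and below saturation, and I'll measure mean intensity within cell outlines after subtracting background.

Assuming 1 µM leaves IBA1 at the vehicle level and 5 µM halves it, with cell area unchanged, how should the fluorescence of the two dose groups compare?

The 5 µM group should show about half the background-subtracted mean fluorescence of the 1 µM group. If you set the vehicle-treated, oxygen-glucose-deprived cells to 100%, expect about 100% at 1 µM and about 50% at 5 µM, with some scatter between runs.

With identical staining and constant confocal settings below saturation, the Alexa Fluor 647 signal is approximately proportional to the amount of accessible IBA1. Mean intensity is signal per unit area, and because cell area is unchanged, half as much IBA1 per cell gives about half the mean intensity.

Nonspecific binding of the secondary antibody could add signal inside the outlines that subtracting a cell-free background would miss. To hide a twofold difference, however, it would have to make up most of the cellular signal. That is unlikely with a donkey secondary used at 1:500, an hour of blocking in serum from the same species, and washes after each antibody. Any residual binding should also be similar at both doses, since these are the same cells, fixed and stained in the same way. For illustration, if it contributed 10% of the vehicle signal, the 5 µM group would read 45 + 10 = 55% instead of 50%. The difference would be slightly compressed, and the conclusion would be the same.

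For the comparison, average the cells within each condition in each run and treat the four runs as your replicates. When you decode the coverslips, the 1 µM cells should look like vehicle, and the ratio of 5 µM to 1 µM fluorescence should be close to 0.5.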